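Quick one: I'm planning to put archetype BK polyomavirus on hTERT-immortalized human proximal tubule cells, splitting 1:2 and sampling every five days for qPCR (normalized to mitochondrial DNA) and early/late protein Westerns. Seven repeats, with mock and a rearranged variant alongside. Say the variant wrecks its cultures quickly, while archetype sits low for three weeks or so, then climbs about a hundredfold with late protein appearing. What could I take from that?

You could conclude that archetype BK persists at a low level in these cells and later moves into active replication with late gene expression. If that holds across the seven repeats, you have a useful culture model of persistence followed by reactivation.

The rearranged variant shows that the cells support rapid lytic infection, so the archetype's lag reflects a difference between the viruses. Healthy mocks would tie the destruction to infection. By three weeks you will also have split about four times, diluting nonreplicating input roughly sixteenfold, so a steady signal over that period would suggest some ongoing replication. Leftover inoculum cannot produce a hundredfold climb, and drift in mitochondrial DNA would explain neither a rise that large nor the new late protein.

For telomerase to be creating the pattern, it would have to restrain archetype selectively and then stop doing so weeks later. That is unlikely in an established line with steady hTERT expression. Immortalization this way supplies no T antigen and generally preserves the p53 and Rb pathways that the virus acts on. Archetype also grows poorly in primary tubule cells, as expected from its weak early promoter, so the quiet phase needs no special explanation.

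What triggers the climb is the next question. Sequencing the control region from your early and late DNA samples would tell you whether it coincides with rearranged genomes emerging.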